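A microbiologist feeding benzene and nitrate to a heavily diluted community would naturally take nitrite production as a measure of benzene breakdown. Yet nitrite can appear while the benzene is untouched, probably because other microbes consume the medium's vitamins first. A signal with several sources overstates whichever one gets all the credit.

Our imaging users should consider this booking request.

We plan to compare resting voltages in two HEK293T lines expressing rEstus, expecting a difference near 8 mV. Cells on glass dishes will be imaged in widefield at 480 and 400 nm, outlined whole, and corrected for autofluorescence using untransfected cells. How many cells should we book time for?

Before counting cells, ask whether all the light credited to the surface comes from it, since replication cannot average away a second source. Here F400 corresponds to the nitrite, and internal sensor to the other microbes. Compartments nearly invisible at 480 nm can shine at 400 nm, probably because they are acidic. They ignore surface voltage and lower F480/F400, so cells read variably too depolarized, which could create or conceal your 8 mV.

Untransfected cells contain no sensor, so subtracting them won't help. Book a pilot first. Trace a narrow rim at 480 nm, remove stretches touching 400 nm spots, and measure both channels on those pixels. Treat voltage-clamped calibration cells identically, then choose your sample size from the spread of the rim measurements.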